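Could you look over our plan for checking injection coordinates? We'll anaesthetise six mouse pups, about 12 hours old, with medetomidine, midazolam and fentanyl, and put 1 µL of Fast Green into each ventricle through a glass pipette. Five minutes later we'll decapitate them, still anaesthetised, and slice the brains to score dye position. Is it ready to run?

You are using drugs established in older animals on the very youngest, who may tolerate them differently. With this mixture, pups under about 48 hours old wake after reversal but die 12-24 hours later, possibly through cardiorespiratory immaturity. In a survival experiment, that would make you postpone injection.

For delayed death to spoil a result, though, the animal must be needed hours afterwards. Yours will never wake, and the brains will be collected within minutes. The pups may well be susceptible, but that cannot change where your needle went. Go ahead at 12 hours under your approved procedure, confirm deep anaesthesia as usual, and score the dye as planned.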